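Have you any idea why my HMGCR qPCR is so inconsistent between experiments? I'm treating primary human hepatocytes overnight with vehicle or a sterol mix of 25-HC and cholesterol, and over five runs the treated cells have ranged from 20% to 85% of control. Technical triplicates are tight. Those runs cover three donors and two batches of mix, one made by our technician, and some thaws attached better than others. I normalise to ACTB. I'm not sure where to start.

My best bet is the cells, through both donor and attachment. Hepatocytes that are stressed or already rich in sterol can start with low HMGCR, leaving little to suppress. The mix batch comes next, then ACTB, which shifts as hepatocytes spread and dedifferentiate. Tight triplicates only clear the qPCR pipetting.

Start by listing the five runs with donor, batch, attachment and raw Cts for both genes. Weak suppression where vehicle HMGCR is already low points to the cells, while weak runs sharing a batch point to the mix. ACTB moving more than about half a cycle with treatment at equal RNA input implicates normalisation. Five runs will only give you a lead, so also test leftover cDNA for HMGCS1 and LDLR, normalising everything to TBP and RPLP0. If the spread shrinks, change references. If all three targets still vary together, the response really differs.

Then compare both batches with fresh mix on one well-attached thaw. Try 1 µg/mL 25-HC and 10 µg/mL cholesterol, checking for crystals because cholesterol precipitates readily. Replace any weak batch with single-use aliquots.

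If the batches agree, set an attachment cutoff of about 80% confluence, fix the recovery time and compare within donors. For persistently low baselines, a day in lipoprotein-free medium before treatment should widen your window. If suppression is still weak, run 25-HC alone beside the mix, since soluble cholesterol supplements can counteract its repression of SREBP-2 targets, though that's uncertain in hepatocytes.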